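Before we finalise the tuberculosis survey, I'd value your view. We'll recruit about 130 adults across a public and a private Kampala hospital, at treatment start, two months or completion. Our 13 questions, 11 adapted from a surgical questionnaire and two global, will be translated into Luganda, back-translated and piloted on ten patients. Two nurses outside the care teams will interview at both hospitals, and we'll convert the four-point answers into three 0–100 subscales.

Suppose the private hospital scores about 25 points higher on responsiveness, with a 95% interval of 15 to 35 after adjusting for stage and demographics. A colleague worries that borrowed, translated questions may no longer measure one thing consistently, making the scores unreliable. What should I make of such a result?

I'd start with what inconsistent questions would do to the comparison. They would add noise, which widens the interval and tends to obscure differences, and your interval already reflects that scatter. To manufacture a gap, the wording would have to work systematically differently at the two hospitals. Both get the same translation and the same independent nurses, you've adjusted for stage and demographics, and back-translation and piloting should catch badly misunderstood items.

Then there's the size. On a four-point scale stretched to 100, one response step is about 33 points, so 25 points is three-quarters of a step averaged over every responsiveness item. An awkward question or two is unlikely to produce that. You can report each subscale's internal consistency routinely from the survey data, but I wouldn't delay recruitment over this.

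I'd take the result at face value: patients at this private hospital rate responsiveness substantially higher than those at this public one, by about 25 points, with 15 to 35 being the plausible range.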